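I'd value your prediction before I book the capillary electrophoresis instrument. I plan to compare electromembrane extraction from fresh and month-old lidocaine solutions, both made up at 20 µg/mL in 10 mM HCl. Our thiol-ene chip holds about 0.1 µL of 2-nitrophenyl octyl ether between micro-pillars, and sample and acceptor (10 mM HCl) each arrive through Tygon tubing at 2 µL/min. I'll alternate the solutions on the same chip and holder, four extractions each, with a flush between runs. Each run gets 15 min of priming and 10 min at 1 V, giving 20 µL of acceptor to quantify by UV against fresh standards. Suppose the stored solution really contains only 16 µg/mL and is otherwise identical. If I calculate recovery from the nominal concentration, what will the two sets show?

I'll start with the amounts. Each extraction delivers 20 µL of sample, containing 400 ng of lidocaine if fresh and 320 ng if stored. If a constant fraction crosses the membrane, the acceptor concentrations will keep that ratio.

Could the membrane saturate and make the two look alike? Complete extraction of the fresh solution means about 0.17 nmol per minute, equivalent to roughly 0.3 µA. The drug is only about 85 µM against 10 mM acid, the acceptor is continually renewed, and there is no added carrier to use up. Transport should be close to proportional over such a narrow concentration range, even if 1 V gives incomplete recovery.

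Carryover is the other thing I'd weigh, because alternating runs would pull the sets together. Lidocaine is almost entirely protonated at pH 2, so it has little tendency to enter Tygon or remain in the organic phase. Even a membrane concentration ten times that of the sample would hold only 20 ng. Each run also follows a flush and 30 µL of priming, which is ample provided the tubing volume is well below that. If as much as 10% of each result came from the preceding solution, the ratio would move only from 0.80 to about 0.84. Erasing the difference would take about 50%, which is implausible here.

I expect the stored set to show about 80% of the fresh set's apparent recovery. If fresh gives 90%, stored will give about 72%, and if fresh gives 50%, stored will give about 40%. The true extraction efficiency will be the same, with the gap arising from dividing by 20 µg/mL when only 16 is present. I'd book the instrument and also inject both starting solutions directly, since using their measured concentrations should bring the recoveries together.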